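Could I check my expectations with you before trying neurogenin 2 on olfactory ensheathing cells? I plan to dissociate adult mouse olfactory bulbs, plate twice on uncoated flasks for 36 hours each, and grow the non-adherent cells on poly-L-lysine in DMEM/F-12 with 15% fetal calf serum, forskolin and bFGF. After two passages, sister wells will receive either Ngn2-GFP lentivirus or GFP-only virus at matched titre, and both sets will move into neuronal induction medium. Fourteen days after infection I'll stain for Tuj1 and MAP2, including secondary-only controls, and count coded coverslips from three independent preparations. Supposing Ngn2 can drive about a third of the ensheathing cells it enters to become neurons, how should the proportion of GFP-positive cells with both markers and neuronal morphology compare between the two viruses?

A misleading result with clean controls would most plausibly begin with the identity of the infected cells. The adult olfactory bulb contains neurons and incoming neuroblasts, and neither GFP nor the final stain records what a cell used to be. Surviving neurons would appear with both viruses, so the GFP-only wells would expose them. The unseen case is a precursor that matures or survives only when given Ngn2.

To mimic the proposed effect, however, such precursors would have to make up roughly a third of the infected cells. Adult neurons survive dissociation poorly and do not divide, while neuroblasts are poorly maintained through three days of preplating and two passages in 15% serum. Although bFGF could sustain a few progenitors, serum pushes them towards glial fates, and ensheathing cells expand readily with forskolin and bFGF. Carryover could explain an occasional neuron, but is very unlikely to explain so many.

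The other hidden quantity is the denominator, because lentivirus also enters residual fibroblasts and astrocytes. Differential adhesion depletes both. As a rough illustration, if 80–90% of infected cells were ensheathing cells and the rest never converted, the yield would be 27–30%. Erasing the contrast would require heavy overgrowth, which p75 and S100 staining of a starting coverslip would reveal. Continued division of unconverted cells could lower the final percentage further, but would not make the two groups look alike.

The expectation of a clear difference is therefore sound. At fourteen days, something approaching a third of GFP-positive cells in the Ngn2 wells should have Tuj1, MAP2 and neuronal morphology, compared with roughly zero to a few percent in the GFP-only wells. Induction medium alone may produce thin processes or some Tuj1 staining, but few control cells should meet all three criteria. The excess can reasonably be read as Ngn2-driven conversion to neuron-like cells.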